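A fragment cut from a mouse chromosome end can carry ten kilobases or more of DNA that isn't telomere, because nearby cutting sites are scarce. Anyone who reports the fragment's size as telomere length makes short telomeres look far too long.

Similarly, magnetic particles extracted from bacteria are often quantified by their iron. Unbroken cells follow the particles onto the magnet, and their iron is probably why a worse extraction can seem more productive. In both cases, unwanted material survives preparation and is counted as the target.

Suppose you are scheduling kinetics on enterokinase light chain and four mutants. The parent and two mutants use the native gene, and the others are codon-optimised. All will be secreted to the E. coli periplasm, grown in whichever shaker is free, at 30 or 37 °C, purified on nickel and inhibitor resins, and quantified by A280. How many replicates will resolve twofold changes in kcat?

A280 is another inclusive total. Impaired enzyme probably survives purification as whole cells do, raising the concentration and lowering apparent kcat. Gene version and expression temperature can shift that value three- to fivefold without any mutation, so replicating this design could merely make a false effect precise. The telomere excess can be calibrated and subtracted, but there is no dependable correction here. Match production first.

1. Remake mismatched genes in one coding background.
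2. Purify the parent from both temperatures, and adopt the one giving higher specific activity.
3. Book that shaker for every variant, keeping host, induction and purification constant.
4. Make independent parent preparations, titrating active sites where possible, and set the replicate number from their spread.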